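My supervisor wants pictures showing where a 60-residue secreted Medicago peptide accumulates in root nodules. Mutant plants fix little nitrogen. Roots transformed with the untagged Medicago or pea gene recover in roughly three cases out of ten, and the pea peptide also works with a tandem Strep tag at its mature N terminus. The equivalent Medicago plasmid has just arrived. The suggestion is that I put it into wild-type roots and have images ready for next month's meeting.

A quick picture from wild-type roots could pass off an inactive peptide as a working one. The plant's own copy would hide the defect, and the fusion might reach the proper compartment regardless. Success with pea does not settle this, since peptides with the same role can differ completely in what their ends will accommodate. How often that happens is poorly known, so I must test ours in the mutant.

Alongside the new plasmid, I will transform a single Strep version, a version tagged at the other end, and the working pea fusion. If a fusion is fully active, nine independent roots give at least a 95% chance of seeing rescue, because ln(0.05)/ln(1 − 0.3) rounds up to nine. I will measure nitrogenase activity against wild type, mutant and untagged complement, and check peptide size and secretion. Intact, secreted peptide with no rescue across that set calls for a different construct.

If only the pea fusion works, I will show it, clearly marked as a proxy. For independent support, I will immunoblot fractionated wild-type nodules for the untagged Medicago peptide, using markers to identify compartments and detect spillage from ruptured cells.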